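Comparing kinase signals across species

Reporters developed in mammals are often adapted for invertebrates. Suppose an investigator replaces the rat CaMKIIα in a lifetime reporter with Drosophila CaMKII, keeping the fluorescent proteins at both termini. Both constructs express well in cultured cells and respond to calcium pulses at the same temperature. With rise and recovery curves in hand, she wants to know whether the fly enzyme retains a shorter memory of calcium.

Recovery curves answer this question only if both tagged enzymes assemble normally. CaMKII remembers calcium because adjacent subunits phosphorylate one another, and tags that separate them should shorten that memory. Tolerance of tags cannot be assumed even between close relatives: a design that preserves mammalian α holoenzymes appears to disrupt β. That evidence comes from lysates and does not settle what happens in living cells or with fly protein.

The investigator should therefore size each reporter beside a singly tagged version of the same kinase. She runs ultracentrifuged lysates through Superose 6, following GFP at 475 nm excitation and 507 nm emission. Extra peak area eluting after the reference indicates incomplete assembly, provided a denaturing gel excludes cleavage. Fluorescence correlation spectroscopy gives a second check, since monomers diffuse several times faster than holoenzymes.

She should also image an autophosphorylation site mutant. A reporter that recovers just as quickly may already lack sustained activity.

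Faulty constructs need new linkers, relocated tags or untagged partner subunits, followed by fresh sizing and imaging. Only a difference that survives between assembled, functional reporters supports a species difference.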